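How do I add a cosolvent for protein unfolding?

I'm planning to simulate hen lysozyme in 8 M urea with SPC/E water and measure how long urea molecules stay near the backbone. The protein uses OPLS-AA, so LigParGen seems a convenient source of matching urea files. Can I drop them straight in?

Take urea's complete parameters from tabulated OPLS-AA instead. LigParGen's version is really a separate model that makes concentrated solutions too dense, by around 10% at half urea by mass, so you could be measuring residence times in an unrealistic solvent.

First simulate a protein-free 8 M box and compare its density and diffusion with experiment. Expect tabulated OPLS-AA to get density within about 5% but overestimate diffusion, which GAFF-D3 matches better. For your OPLS-AA protein, use the tabulated set and report its diffusion error alongside the residence times.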